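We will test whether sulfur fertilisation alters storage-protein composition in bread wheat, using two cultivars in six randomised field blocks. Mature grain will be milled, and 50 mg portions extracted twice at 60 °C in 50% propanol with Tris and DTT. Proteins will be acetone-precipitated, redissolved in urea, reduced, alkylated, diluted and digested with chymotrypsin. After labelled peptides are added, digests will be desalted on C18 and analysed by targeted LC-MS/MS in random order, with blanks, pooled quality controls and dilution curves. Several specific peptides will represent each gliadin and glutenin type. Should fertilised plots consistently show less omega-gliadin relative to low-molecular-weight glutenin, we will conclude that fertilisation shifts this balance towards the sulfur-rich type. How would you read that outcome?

Because the claim concerns a ratio compared between treatments, I am looking for a bias that changes with fertilisation. Extraction is the first candidate. Sulfur supply alters disulfide-linked glutenin polymers, so alcohol alone could recover different fractions of glutenin from fertilised and unfertilised grain. Here, though, two extractions with DTT at 60 °C should break those polymers and release their subunits alongside the gliadins.

The labelled peptides arrive after digestion, so they correct for desalting and ionisation but not for precipitation losses or incomplete cleavage. Omega-gliadins and low-molecular-weight glutenins may well differ at both steps, which would distort their absolute ratio. To create a treatment effect, however, their relative recovery would have to change with fertilisation. I see little reason for that once the same cultivars' proteins have been reduced, unfolded and alkylated. Chymotrypsin also suits these sequences, which offer few sites for trypsin.

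I also wonder whether the peptides represent their protein types fairly. Gluten sequences are repetitive and vary between cultivars, but several specific peptides per type limit the influence of any one, and each cultivar serves as its own comparison. Dilution curves should reveal saturation or signals too weak to quantify. Changes in grain size, starch or total protein would alter the amount in 50 mg of flour, but would affect both sides of the ratio together.

Biologically, the direction makes sense. Omega-gliadins contain little or no cysteine, whereas low-molecular-weight glutenins need several cysteines per chain. The ratio alone cannot say whether one fell or the other rose, but your conclusion does not depend on that.

I would go ahead as planned and read a consistent decrease as fertilisation shifting this balance towards the sulfur-rich type, in these cultivars under these field conditions. I am quite confident that the risk of the preparation creating that pattern is low.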